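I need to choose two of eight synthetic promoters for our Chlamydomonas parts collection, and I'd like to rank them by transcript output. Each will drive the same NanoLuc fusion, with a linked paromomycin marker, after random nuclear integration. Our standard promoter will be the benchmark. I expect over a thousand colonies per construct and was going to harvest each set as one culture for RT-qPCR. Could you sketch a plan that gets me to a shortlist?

Keep the colonies separate until you know how many express. Often most resistant clones don't, and at about a third expressing or fewer, bulk RT-qPCR can make quite different constructs look tied. That hasn't been established for promoter panels in particular, but a false tie would spoil your shortlist.

Start by comparing luminescence in 96 random clones per promoter with the untransformed parent. Different labs and constructs give anywhere from fewer than one in twenty to about four in five positives, and even coupling expression to the marker doesn't ensure a majority. For a construct with none, screen more and review the reporter fusion.

If all nine constructs give mostly positives, try your bulk cultures, switching to enrichment if light separates the promoters and mRNA doesn't. If even one gives a minority, enrich all nine, including the benchmark.

For enrichment, pick an equal number of random colonies per promoter, initially about 160, into 200 µL TAP each. After three days, combine 50 µL of culture with 50 µL of Nano-Glo reagent. Score each clone as its luminescence minus the parent's, divided by chlorophyll fluorescence excited at 440 nm and read at 680 nm.

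Scale up the five best for each promoter and confirm that they are still active. Should positives run short, increase all nine screens by the same amount. Pool each five in equal cell numbers, and prepare DNase-treated RNA from about 3 × 10^7 cells.

In the RT-qPCR, insist on clear separation from the parental and no-reverse-transcriptase controls. Transgene Cq minus GBLP Cq gives ΔCq, and subtracting the benchmark's ΔCq gives ΔΔCq. Rank the promoters by 2^(−ΔΔCq).

Your unscreened cultures of over 1,000 colonies remain useful for comparing luciferase activity across whole populations. Choose your two promoters from the transcript ranking, describe it as output in top expressers, and enter each promoter's expressing fraction separately in the collection.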